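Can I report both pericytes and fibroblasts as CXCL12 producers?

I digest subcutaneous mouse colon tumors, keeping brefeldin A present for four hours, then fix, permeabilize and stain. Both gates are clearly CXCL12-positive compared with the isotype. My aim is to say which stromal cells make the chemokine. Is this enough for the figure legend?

Not yet. Your antibody also sees CXCL12 captured on the cell surface, which brefeldin A doesn't remove and an isotype doesn't reveal. Stain a matched aliquot cold and intact, then fix and permeabilize it. Correct both stains for their own backgrounds and subtract surface from total to approximate internal protein in each gate. Call a population a producer only if sorted-cell qPCR agrees. Until then, write that both stained positive in an assay that cannot distinguish synthesized from surface-bound protein.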